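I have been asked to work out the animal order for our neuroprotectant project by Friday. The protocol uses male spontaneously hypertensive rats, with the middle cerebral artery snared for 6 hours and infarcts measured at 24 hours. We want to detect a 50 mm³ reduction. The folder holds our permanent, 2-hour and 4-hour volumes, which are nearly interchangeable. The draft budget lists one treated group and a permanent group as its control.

These volumes arise from injury during occlusion, plus whatever reopening saves or adds. Our matching groups show that little remains to be saved, but they cannot exclude harm from later reflow. In this model I should expect untreated 6-hour infarcts around 1.5 times the permanent size.

That changes the order. A drug that removed a third of the late infarct would merely equal the permanent group, and we would call it useless. I need a third group, given vehicle and released at 6 hours, as the main comparator.

For 80 percent power at two-sided 5 percent, each group needs about 16 × (SD / difference)² + 1 rats. A provisional SD of 45 mm³ gives 16 × (45 / 50)² + 1, or 14. Three equal groups make 42 rats, before exclusions, shams and pilot animals.

I will order the pilot first, since support for the overshoot is limited and findings vary between labs. Comparing permanent occlusion with visually confirmed 6-hour release will give me our own ratio and SD.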